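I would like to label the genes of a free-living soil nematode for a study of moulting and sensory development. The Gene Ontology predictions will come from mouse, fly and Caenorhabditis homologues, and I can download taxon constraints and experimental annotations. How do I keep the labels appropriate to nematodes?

Narrowing a list invites an absolute rule, and absolute rules discard true cases that arrive by an unexpected route. Demanding that all fertile maize descendants share one restoring mutation can eliminate the right gene, since some acquire fertility independently.

Your unexpected cases would be worm processes classified beneath headings meant for other animals. Losing them would understate development.

Cutting off everything below a constrained term deletes real functions in plants. Whether it does in nematodes needs checking, so count the experimental annotations it would remove. Build your allowed set from experimental terms across nematodes, plus nematode-only terms and all ancestors. Examine each conflict with a constraint yourself, keeping real worm processes. Finally, move predictions outside the set to their most specific allowed ancestors.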